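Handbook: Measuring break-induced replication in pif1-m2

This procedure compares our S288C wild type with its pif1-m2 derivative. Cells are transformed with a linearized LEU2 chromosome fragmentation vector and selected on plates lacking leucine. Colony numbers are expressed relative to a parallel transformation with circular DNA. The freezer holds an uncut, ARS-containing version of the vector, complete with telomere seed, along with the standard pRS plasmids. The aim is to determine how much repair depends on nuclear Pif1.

A replicating circle that carries a telomere seed can give no colonies in pif1-m2, even when the cells are competent. The seed probably hinders plasmid establishment or maintenance, although this is untested and the observation concerns one vector.

1. Use pRS315 as the control. It supplies LEU2 and CEN/ARS without telomeric sequence. The uncut vector could leave the ratio undefined or inflate it enough to hide a defect.
2. Transform portions of one preparation with 100 ng of control or linear DNA, so that both share the same competence.
3. Set dilutions from a pilot, because pRS315 may give more colonies. If you include the uncut vector, plate its whole mutant transformation, but expect few or none.
4. Inspect the raw counts. Failure of both circles suggests poor competence or faulty selection. Failure of only the uncut vector in the mutant says nothing about repair.
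5. Calculate (linear colonies ÷ fraction plated) ÷ (pRS315 colonies ÷ fraction plated).
6. Treat wild type identically in at least three independent experiments. Never pool ratios from different controls, because a better-transforming plasmid lowers them all.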